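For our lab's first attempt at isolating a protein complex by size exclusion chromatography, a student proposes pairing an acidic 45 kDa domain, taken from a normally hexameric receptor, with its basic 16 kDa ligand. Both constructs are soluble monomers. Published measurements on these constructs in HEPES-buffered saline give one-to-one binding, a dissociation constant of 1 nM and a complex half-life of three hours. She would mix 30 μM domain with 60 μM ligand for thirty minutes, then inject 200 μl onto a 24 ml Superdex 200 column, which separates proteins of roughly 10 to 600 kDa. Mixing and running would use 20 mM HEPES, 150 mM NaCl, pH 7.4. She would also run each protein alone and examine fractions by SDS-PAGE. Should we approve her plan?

Let's see whether the complex has any reason to disappear between the tube and the fractions. My first thought is that the receptor is normally hexameric, so its tight binding might depend on several subunits gripping together. But the affinity and stoichiometry were measured on these very constructs, so we aren't borrowing a number from the intact receptor. An acidic domain and a basic ligand could also be sensitive to salt, but she is using essentially the buffer in which binding was measured.

Would it form in time and survive dilution? The affinity and half-life imply an association rate of about sixty thousand per molar per second, so at her concentrations binding takes seconds. Even a tenfold to twentyfold dilution on the column leaves the complex over a thousand times above its dissociation constant. It should elute in roughly half an hour at an ordinary flow rate, during which only about a tenth would dissociate, even without rebinding.

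Resolution gives me slightly more pause. The 61 kDa complex and the 45 kDa domain will probably overlap on Superdex 200. However, she has put the ligand in twofold excess, so almost no free domain should remain. The separation she needs is 61 from 16 kDa, which this column handles comfortably with a 200 μl injection. Even if the main peak shifts only modestly, ligand appearing in those early fractions will show binding.

Could the basic ligand stick to the resin, or either protein run at a misleading size? Possibly, although 150 mM salt usually suppresses such sticking, and her separate runs would expose either problem. Detection looks comfortable too, since she loads 270 μg of domain, which should carry about 96 μg of ligand, enough to see both on a stained gel across several fractions.

So I'm confident she is likely to get a peak containing both proteins, a little ahead of the domain alone, followed by a separate peak of spare ligand. Let's approve her plan as it stands.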